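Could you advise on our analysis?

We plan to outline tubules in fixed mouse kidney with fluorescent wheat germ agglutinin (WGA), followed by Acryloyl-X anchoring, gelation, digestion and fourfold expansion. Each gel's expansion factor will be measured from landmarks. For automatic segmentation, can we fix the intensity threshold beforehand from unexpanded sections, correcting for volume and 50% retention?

Differences in swelling would worry most people, but your landmarks cover those.

Your threshold assumes that a marker stays put while its surroundings are dismantled, and weakly held ones often don't. When EDTA splits ribosomes, for instance, the protein RPS10 drops off and stops marking its subunit. WGA may likewise leave your tubules, probably because it has few lysines for anchoring. Your threshold would then be too high and would erase real boundaries.

The 50% figure belongs to antibodies, and initial brightness cannot predict expanded WGA signal. Labs' results are mixed, and I only suspect loss in kidney, so compare integrated signal before and after expansion. Build your pilot on biotinylated WGA, then acrylamide-modified streptavidin (try 10–20 µg/mL), which joins the gel as it sets. After digestion and washing, add about 1 µM biotin-coupled fluorophore. Set thresholds from that expanded pilot, against a no-WGA control, since kidney is rich in biotin.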